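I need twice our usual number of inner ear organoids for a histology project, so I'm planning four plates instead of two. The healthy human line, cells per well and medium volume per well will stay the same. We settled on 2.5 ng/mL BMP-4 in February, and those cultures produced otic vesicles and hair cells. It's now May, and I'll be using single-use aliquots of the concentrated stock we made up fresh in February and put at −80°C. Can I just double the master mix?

Yes, double the mix and keep BMP-4 at 2.5 ng/mL.

A working concentration becomes unreliable when you change lot or supplier, because equal masses of different preparations can have very different activity. That is when you would titrate from 0 to 20 ng/mL and choose the dose giving an outer epithelium about 36 µm thick on day 3. Your aliquots, however, come from the very stock on which you established the dose. They have been stored properly and are well within the six-month replacement interval. Each aggregate will see the same conditions as before, so extra plates call for no new titration.

Thaw enough aliquots for the larger volume, mix the medium thoroughly, dispense your normal amount per well and discard leftover thawed stock. Record the lot and dose as usual.

Results with this differentiation and its thickness guide vary among labs, so your own staining is the best evidence that it is working. Set aside a few organoids for the routine otic marker check around day 21.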